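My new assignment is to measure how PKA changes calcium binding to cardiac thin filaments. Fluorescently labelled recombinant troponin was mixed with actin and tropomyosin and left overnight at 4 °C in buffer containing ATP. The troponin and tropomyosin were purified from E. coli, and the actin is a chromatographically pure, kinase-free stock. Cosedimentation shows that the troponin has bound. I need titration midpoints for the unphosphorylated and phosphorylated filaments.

Can I trust the starting material after a night with ATP? I would hesitate if this troponin had gone into freshly skinned heart muscle. Such tissue keeps some phosphorylated native troponin I, and it appears to retain kinases that work on the new protein even in the refrigerator. Getting a clean baseline there calls for lambda phosphatase once exchange is over.

My filaments were built entirely from purified components. They contain no native troponin, and there is no kinase to transfer phosphate from ATP. Bacterially made troponin I starts out unphosphorylated and will have stayed that way, so I can use it directly as my reference.

I will split the batch, add PKA catalytic subunit to one half and its storage buffer to the other, and incubate both with MgATP for the same time. Then I will titrate calcium at matched temperature, pH and ionic strength, fit each fluorescence curve with the Hill equation and subtract the midpoints. A routine Phos-tag gel will tell me whether the PKA reaction went to completion.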